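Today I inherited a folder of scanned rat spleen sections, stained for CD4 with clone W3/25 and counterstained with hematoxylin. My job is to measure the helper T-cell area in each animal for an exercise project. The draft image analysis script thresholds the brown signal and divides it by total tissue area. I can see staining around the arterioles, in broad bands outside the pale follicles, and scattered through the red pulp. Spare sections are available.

I need to settle which cells are brown before I add up pixels. Those broad bands look like marginal zones, and these are rats. Most of their marginal zone B cells bear CD4, nearly half at around T-cell strength, although the same cells in mice have none. The script would score that B-cell compartment as T cells, and a stricter threshold would not rescue it. Pale follicles only tell me that follicular B cells are negative.

I will outline the compartments and report them separately. Signal in the periarteriolar sheath goes mainly to T cells, marginal zone signal mainly to B cells, and red pulp signal mainly to macrophages and monocytes.

Few strains have been examined, so I will verify ours on the spare sections, pairing CD4 with IgM or HIS57. I will also pair it with CD3 and require both markers for the final helper T-cell area.

If anyone later wants B-cell area, I must not mask out CD4-positive pixels. That would erase much of the marginal zone while preserving the follicles.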